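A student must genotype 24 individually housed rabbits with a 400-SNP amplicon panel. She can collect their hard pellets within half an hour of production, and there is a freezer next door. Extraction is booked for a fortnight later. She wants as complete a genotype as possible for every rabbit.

1. What would a rushed collection get wrong? Freezing the pellets for later shaving could leave over half the loci uncalled, making good material look useless.

2. What should she do instead? She should immediately shake each unbroken pellet in her kit's starting lysis buffer to dislodge surface cells, remove it, freeze the liquid at −20°C and extract from that alone. The shaking is essential.

3. How will she know it works? Success in rabbits cannot be assumed, so she should first check missing calls and genotype agreement in paired pellets.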